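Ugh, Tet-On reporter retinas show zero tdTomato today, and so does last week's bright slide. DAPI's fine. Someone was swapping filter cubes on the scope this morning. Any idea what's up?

It's almost certainly the scope, most likely a red filter cube that's missing, swapped or in a different slot. Last week's bright slide going dark points away from your induction, and good DAPI shows that the basic light path works.

Put that slide back on and check these in order:

1. Ask whoever swapped the cubes what moved, then check the labels. You want a TRITC, Cy3 or DsRed set, with excitation around 530 to 560 nm and emission around 570 to 620 nm. Make sure it's clicked in and facing the right way.
2. Select the red channel and look for green or yellow-green light on a piece of paper at the stage. The wrong color suggests the wrong cube, while no light suggests a blocked path or an LED that's off.
3. If the color is right, try the eyepieces. Signal there but not on screen points to the camera port or software, so reselect the turret position and restore last week's exposure and display range.

If it's still dark, take both slides to another scope. Should they fail there too, check for a shared mounting or storage problem, and try an anti-RFP antibody to recover the signal. Meanwhile, keep the retinas dark at 4°C, and don't induce more animals on the strength of today's images.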